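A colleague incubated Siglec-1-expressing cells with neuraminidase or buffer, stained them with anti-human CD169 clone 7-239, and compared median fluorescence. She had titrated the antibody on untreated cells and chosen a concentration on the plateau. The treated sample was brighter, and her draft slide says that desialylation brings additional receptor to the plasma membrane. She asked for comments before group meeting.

The slide's conclusion does not follow, because this increase is expected with unchanged receptor numbers. Neighboring sialic acids mask Siglec-1 from 7-239, even though it binds at nanomolar concentrations. Her plateau cannot show that all receptors were labeled.

The missing control is 7D2, another ligand-blocking clone, which responds only slightly to desialylation and tracks abundance better. She should titrate both antibodies on enzyme-treated and mock-treated cells, keep them in separate tubes, and confirm loss of MAL-II staining. Using background-subtracted medians, she should then divide the treated-to-mock ratio for 7-239 by the same ratio for 7D2.

A value repeatedly above one, with 7D2 almost steady, means the slide should say that existing receptor became more accessible. Increased GM3 liposome binding that a Siglec-1 block prevents would support that reading. A large rise with both clones would call for surface biotinylation and immunoblotting. Support for 7D2 as a reference comes from just one cell line, so she should treat it as approximate.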